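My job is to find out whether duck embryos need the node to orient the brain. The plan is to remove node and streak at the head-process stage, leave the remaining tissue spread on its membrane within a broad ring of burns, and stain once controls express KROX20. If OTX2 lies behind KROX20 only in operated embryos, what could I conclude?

The operation removes a signalling centre, but it also unfastens a growing sheet. Detached parts can swing into new positions, so reversed order needn't mean altered fates, and uncut controls can't separate those explanations.

Chick neural halves left like this collide and protrude backwards into the gap, often reversing these markers. Duck may behave similarly, though I don't know that. I could be attributing a mechanical accident to lost signalling, so I couldn't yet say that the node sets polarity.

I'll adopt the chick solution, clearing fluid, pushing the edges together and burning a close barrier around the whole explant at about 250°C. The distance needs piloting in duck to avoid scorching. I'll film open and closed explants together. If the reversal is mechanical, I should see backward protrusion in the open ones, and healing with normal marker order in the closed ones.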